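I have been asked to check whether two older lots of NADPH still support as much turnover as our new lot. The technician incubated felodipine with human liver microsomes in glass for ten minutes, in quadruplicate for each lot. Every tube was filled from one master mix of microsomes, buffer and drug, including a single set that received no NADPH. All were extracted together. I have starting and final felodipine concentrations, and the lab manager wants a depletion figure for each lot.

A greasy drug and one control serving three conditions make me pause. Sharing goes wrong when the conditions contain different microsome preparations. Drug can disappear without being metabolized, and that loss can differ between preparations by tens of percentage points, even in glass at equal protein. A control taken from one could then manufacture all the turnover credited to another.

Here, though, every tube came from one master mix. The control contains the very microsomes that are in the reactions, and it went through the same incubation and extraction. It is the proper control for all three lots, so I can subtract it as usual.

For each lot, I will calculate percent depletion as 100 × (felodipine left without NADPH − felodipine left with that lot) / starting felodipine. I will check that depletion stands clear of the background loss and the spread among replicates, then compare each older lot with the new one. The manager will get three means with their uncertainties, and no additional control tubes are needed.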